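A film of jelly can cling across the middle of a dissected fish retina. Cells under it stain faintly and go uncounted, which probably makes a dense band of neurons look patchy. Meanwhile, the uncovered edges give perfectly normal counts.

So success on the exposed part of a specimen tells you little about the covered part. Now try this choice.

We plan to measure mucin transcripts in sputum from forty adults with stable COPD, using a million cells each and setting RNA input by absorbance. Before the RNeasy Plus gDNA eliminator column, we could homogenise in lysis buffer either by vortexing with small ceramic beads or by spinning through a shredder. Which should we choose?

Ask what stays covered. The human cells, like the retina's edges, are easy to reach. But sputum also holds bacteria, whose walls probably withstand the buffer, and DNA removal acts only on released DNA. The shredder gives you a beautifully runny lysate, yet bacterial DNA persists, inflates the absorbance and makes you load too little RNA.

You can't peel this covering off, so you must smash it. Choose the beads, a mixture of 0.5 and 1.0 mm ceramic, and vortex for 5 minutes in RLT Plus. Spin for a minute at 12,000 × g, then put the supernatant through the eliminator. That pairing can leave no detectable bacterial DNA, and spares your RNA repeated rounds of DNase.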